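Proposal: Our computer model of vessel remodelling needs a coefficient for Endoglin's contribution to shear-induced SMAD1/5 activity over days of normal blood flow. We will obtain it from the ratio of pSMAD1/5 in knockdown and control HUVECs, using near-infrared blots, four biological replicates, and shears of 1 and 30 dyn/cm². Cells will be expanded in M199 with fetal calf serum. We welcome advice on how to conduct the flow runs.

Review: You intend to measure a component's contribution in one environment and use it as a constant in another. For a component that helps acquire something, that is risky, because its contribution tends to grow as the supply dwindles. The number may describe the test conditions more than the component.

Endoglin assists in capturing BMP9, supplied by blood in your model and by serum in your chambers. If you adopt the customary starvation and 30-minute run in 0.2% serum, your ratio will fall below one, probably because ligand is limiting. The simulation would then lose signal whenever it lost Endoglin. In 20% serum, the ratio is indistinguishable from one at 30 minutes and exceeds one at 24 hours. Ligand supply alone wouldn't predict that last result, but it means your coefficient could have the wrong sign.

Please specify unstarved cells in 20% serum, giving roughly 100–3,000 pg/mL BMP9, and test your lot by seeing whether more BMP9 increases the signal. Measure at 30 minutes and 24 hours, and fit the two separately. Confirm adaptation in the late controls, where high shear should give aligned cells with more KLF2 and less pSMAD1/5 than low shear. Use the 24-hour ratios for remodelling, identified as estimates from culture.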